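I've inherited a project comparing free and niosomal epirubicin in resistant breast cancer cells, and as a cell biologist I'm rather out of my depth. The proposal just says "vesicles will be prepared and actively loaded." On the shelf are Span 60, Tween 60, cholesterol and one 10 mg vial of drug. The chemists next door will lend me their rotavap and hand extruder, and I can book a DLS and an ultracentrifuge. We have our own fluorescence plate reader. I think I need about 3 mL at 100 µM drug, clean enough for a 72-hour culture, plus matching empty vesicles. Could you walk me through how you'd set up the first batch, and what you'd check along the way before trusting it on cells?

I'd use an ammonium sulfate gradient, which draws epirubicin into preformed vesicles and traps it. You need only 0.17 mg in the final sample, so there is plenty for practice.

Dissolve 17 mg Span 60, 13 mg Tween 60 and 19 mg cholesterol in chloroform. Rotavap to a film and leave under vacuum overnight. Hydrate with 5 mL of 120 mM ammonium sulfate at 60 °C for 45 minutes, then extrude 15 times through a 100 nm membrane at that temperature. Look for roughly 100 to 160 nm by DLS, with polydispersity below 0.2.

Cool, and create the gradient by dialysing against three 1 L changes of saline. Just before loading, add pH 9 Tris to 0.1 M, so more drug is uncharged and can enter, then split the batch. Add 0.5 mg epirubicin hydrochloride from a 2 mg/mL stock to one half, and vehicle to the other. Check the pH and leave both at room temperature for an hour, since the 60 °C used for loading liposomes can drain a niosome's gradient. The optimum for your blend is uncertain, so try small aliquots warm or at pH 7.4 too. Use cytotoxic precautions and protect the drug from light.

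Promptly spin at about 150,000 g for an hour at 4 °C, wash once, and resuspend each in 3 mL sterile HEPES-buffered saline, pH 7.4. Expect a red pellet and paler supernatant. Epirubicin can precipitate or degrade in alkali, so also spin a vesicle-free control and compare total drug before and after loading. Pass both preparations through 0.22 µm filters before assaying, since filtration loses material.

Dissolve aliquots in acidified 90% isopropanol and read at about 480 nm excitation and 590 nm emission, against standards containing dissolved blanks. Intact vesicles quench the fluorescence and read falsely low. Dilute to 100 µM, and dilute the blanks equally. If over half the drug stayed in the supernatant, spin longer if it is hazy, or dialyse more thoroughly next time if clear.

Before the real comparison, recheck size, incubate some in antibiotic-free medium for sterility, and measure leakage in complete medium over 72 hours at 37 °C. Test blanks across your full dose range, because surfactants can be toxic and affect drug efflux. Refrigerate and use within a week.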